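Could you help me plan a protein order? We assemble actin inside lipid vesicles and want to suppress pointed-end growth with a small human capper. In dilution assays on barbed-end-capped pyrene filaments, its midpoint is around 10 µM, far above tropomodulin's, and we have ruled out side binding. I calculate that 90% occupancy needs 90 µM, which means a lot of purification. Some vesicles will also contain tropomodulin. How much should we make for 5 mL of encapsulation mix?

Your 10 µM comes from filaments losing subunits, whereas your vesicles need protection against subunit addition. Even without side binding, that midpoint need not be the affinity. Some cappers block growth at roughly a hundredfold lower concentration, so your order could be far too large. The evidence covers one family in vitro, so measure the difference before changing your calculation.

1. Measure growth first. Incubate the capper with 0.8 µM F-actin and 8 nM capping protein. Add 2 µM monomeric actin (8% pyrene-labeled) in polymerization buffer and take the initial slope.

2. Cover low nanomolar through micromolar doses until you bracket the midpoint. A series centered on 10 µM might show only a plateau.

3. Collect matching loss data. Polymerize 10 µM actin (20% labeled) with 0.1 µM capping protein, incubate with the capper, dilute well below 0.6 µM actin, and fit a single exponential. Run tropomodulin through both assays.

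4. Divide rates by their capper-free controls and fit each assay to r = 1 − A·c/(K + c). Here c is concentration, A is maximal fractional inhibition and K is the midpoint. Report K as an apparent dissociation constant for growth and a half-maximal inhibitory concentration for loss. True affinity requires direct binding measurements.

5. Exclude other causes. Tens of nanomolar protein cannot sequester much of 2 µM actin, but confirm unchanged barbed-end elongation by single-filament microscopy and test monomer binding by sedimentation velocity. Look for nucleation at high doses, since new barbed ends can hide inhibition.

6. For the mixed vesicles, repeat the loss titration with a fixed, partly inhibitory dose of tropomodulin. A lower midpoint suggests cooperation, while added protection at the same midpoint suggests coexistence.

7. Size the order from the growth fit. A free concentration of 9K gives 90% of maximal inhibition, so check that A is high enough for your purpose. With K in µM, 5 mL requires 45 × K nanomoles, plus allowances for bound protein and handling losses.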